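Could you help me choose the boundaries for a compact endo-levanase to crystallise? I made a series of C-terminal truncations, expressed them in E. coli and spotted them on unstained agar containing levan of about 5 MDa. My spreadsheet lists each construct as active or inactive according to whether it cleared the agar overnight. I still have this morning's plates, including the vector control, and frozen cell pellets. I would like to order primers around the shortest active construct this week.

Rescore the plates before ordering, because your boundary depends on the inactive calls being right. Incomplete cleavage of large levan can produce a turbid halo, so a short, functional construct may be sitting in your inactive column.

1. Compare every spot with the vector control. Note clouding and clearing separately, and retain constructs showing either.

2. For constructs around the revised boundary, including apparent negatives, sample agar under the cells, within any halo, at its margin and at a distance. Sample the control likewise.

3. Melt the samples at 100°C and separate 0.5 µL portions by silica thin-layer chromatography against levan, fructose, sucrose, 1-kestose and nystose. An oligosaccharide ladder absent from distant and control agar supports retained endo-activity. Experience with these halos is limited, so let the products decide.

4. Lyse the pellets and measure initial reducing-sugar release from levan, checking soluble expression as well. Use those rates to compare constructs, and follow ambiguous ones with a liquid time course.

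5. Design your primers around the shortest soluble construct with confirmed, adequate activity.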